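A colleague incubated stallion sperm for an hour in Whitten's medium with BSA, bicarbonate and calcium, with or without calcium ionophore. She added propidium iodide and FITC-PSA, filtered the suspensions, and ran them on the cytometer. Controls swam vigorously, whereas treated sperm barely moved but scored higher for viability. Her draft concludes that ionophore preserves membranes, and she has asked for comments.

The apparent protection is probably a counting artifact. Motile controls agglutinate, so filtering and gating remove living sperm, understating integrity by some 20–30 points and exaggerating total acrosome reaction. Ionophore stops the swimming and frees those cells.

Repeat the experiment, applying a fixable viability dye and then 2% paraformaldehyde. Only afterward, since disaggregation injures living membranes, break up clumps with 1% Triton X-100 followed by Accumax, washing before each. Add FITC-PSA and score dim cells as reacted. Before claiming any effect, confirm that control integrity falls no more than about four points below total motility.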